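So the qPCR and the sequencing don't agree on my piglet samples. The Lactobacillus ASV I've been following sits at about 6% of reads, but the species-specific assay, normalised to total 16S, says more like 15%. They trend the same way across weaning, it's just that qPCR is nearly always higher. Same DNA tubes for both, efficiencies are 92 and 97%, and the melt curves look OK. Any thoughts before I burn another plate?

My best bet is that the qPCR counts more than that one ASV. A species often splits into several ASVs, and assays can also amplify close relatives without changing the melt curve. Before running anything, sum every ASV that could belong to the species and check your primers against related lactobacilli, including renamed genera such as Limosilactobacillus. If the sum approaches 15%, you have your explanation.

Next is qPCR calibration. A total 16S assay that misses some taxa, or a misquantified standard, inflates the ratio. Calculate copies from each assay's own curve, since 92% versus 97% compounds to about 1.7-fold over 20 cycles. If the specific assay targets another gene, account for copy number too. Third is sequencing bias, so check for primer mismatches and reads lost during filtering or merging.

Plot the ratio of the two estimates for each sample. A steady offset suggests calibration or amplification bias, while one that shifts across weaning suggests changing relatives or primer coverage.

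If it's still unclear, run a few wells of pure target DNA through both assays, where the ratio should be about 100% after copy correction. Add a close relative to test specificity and a few samples diluted tenfold to test inhibition. If those pass, report both measures, as a 2.5-fold offset between methods is common and your weaning trend holds in each.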